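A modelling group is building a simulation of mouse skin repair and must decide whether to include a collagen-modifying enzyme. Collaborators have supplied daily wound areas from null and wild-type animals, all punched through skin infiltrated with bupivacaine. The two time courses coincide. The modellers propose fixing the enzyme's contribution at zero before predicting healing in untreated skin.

Ordinarily one subtracts wild type from mutant and assumes that shared treatments cancel. This fails if the treatment affects the genotypes unequally.

Let f(t) be area relative to day 0. Summing daily trapezoids gives each mouse an early score, which rises as healing slows:

A = f(0)/2 + f(1) + f(2) + f(3) + f(4) + f(5)/2.

With saline, wild types average W and mutants average W + G. Suppose bupivacaine adds delays a and b, respectively. The observed gap becomes

D = (W + G + b) − (W + a) = G − (a − b).

Bupivacaine can slow healing for days and cost wild types their whole advantage, making a − b equal G. Thus D can vanish despite a substantial G, whatever the sample size, and closure day may never change.

Finding G requires saline arms. Allocate both genotypes randomly and concurrently to drug or saline, with common, veterinarian-approved alternative analgesia. Estimate G − D with its confidence interval. Positive values of both this contrast and a indicate masking.

Published experience is inconsistent, so measure these terms locally before zeroing the parameter.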